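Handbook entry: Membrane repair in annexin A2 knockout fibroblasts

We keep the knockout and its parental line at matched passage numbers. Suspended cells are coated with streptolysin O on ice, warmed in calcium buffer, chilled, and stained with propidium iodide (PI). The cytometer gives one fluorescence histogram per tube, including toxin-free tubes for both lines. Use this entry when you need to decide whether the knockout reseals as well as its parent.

The customary gate between the dim and bright peaks counts slightly leaky cells as repaired. Work as follows instead.

1. Titrate toxin, starting with 50–300 ng/ml, because mild wounding can conceal defects.
2. Allow only 1–2 minutes at 37 °C, since slow cells may catch up by five.
3. Fix each line's gate at its toxin-free peak's 99th percentile, excluding dead cells, to capture faint uptake.
4. Compare percentages above the gate at every dose, since differences can depend on dose.

Experience varies between laboratories, so overlay your histograms to check for shifted dim peaks or intermediate cells.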